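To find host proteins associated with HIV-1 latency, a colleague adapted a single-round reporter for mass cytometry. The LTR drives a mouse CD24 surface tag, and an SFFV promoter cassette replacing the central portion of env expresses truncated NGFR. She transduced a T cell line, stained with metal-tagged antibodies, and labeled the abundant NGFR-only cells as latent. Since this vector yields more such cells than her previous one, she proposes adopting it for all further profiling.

Shift the NGFR cassette downstream of the second tat/rev coding exons, even though this costs Nef. Between those exons it can suppress Tat and Rev production, whatever the detection method, so she may be profiling cells silenced by the vector's layout. Not every lab sees this, and she should confirm it by comparing gag-normalized tat/rev RNA with the parent's.

A weaker inoculum would also leave a larger share silent. Before choosing a vector, she should titrate each and compare double-positive cells over all marked cells at the same total infection.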